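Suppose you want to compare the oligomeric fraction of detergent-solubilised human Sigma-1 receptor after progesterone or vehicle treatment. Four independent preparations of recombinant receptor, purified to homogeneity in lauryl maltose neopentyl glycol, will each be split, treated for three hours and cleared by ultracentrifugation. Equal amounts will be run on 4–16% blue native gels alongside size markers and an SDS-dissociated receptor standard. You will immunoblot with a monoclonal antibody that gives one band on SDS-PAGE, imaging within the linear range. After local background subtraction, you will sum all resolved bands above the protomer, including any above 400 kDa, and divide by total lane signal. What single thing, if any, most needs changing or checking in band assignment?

We start with what could put a band above the protomer. In a lysate, we would worry about the receptor travelling with partner proteins, especially above 400 kDa. Here the protein is purified to homogeneity and the antibody gives one band after denaturation, so partners and cross-reactivity are poor explanations.

Next we ask whether the largest species are aggregates. The protomer is about 25 kDa, so 400 kDa looks large, but bound detergent and Coomassie inflate the apparent mass of membrane proteins, and this receptor forms assemblies beyond the trimer. Ultracentrifugation removes gross aggregates, and counting only resolved bands keeps smears and material in the well out of our numerator. A discrete, soluble assembly is an oligomer for this measurement, whether or not it is functional. Cutting off at 400 kDa could therefore discard part of the population that progesterone changes.

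The same mass inflation could make us mistake a monomer for a small oligomer if we relied on soluble markers alone. But we have dissociated receptor on the same gel to anchor the bottom of the ladder. It need not comigrate exactly with a monomer retaining some of its original detergent, so identifying the corresponding band involves some judgement, guided by the ladder above it. Beyond that boundary, we never have to distinguish a trimer from a tetramer, because both enter the same sum.

Finally, large species may transfer or expose their epitope differently. That makes our result a fraction of immunoreactive signal, which may differ from the true mass fraction. However, the same weighting applies to both halves of each preparation, and imaging is linear, so the paired comparison remains informative.

None of these risks looks large enough to justify changing the band assignment. We go ahead as planned, including the resolved bands above 400 kDa.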